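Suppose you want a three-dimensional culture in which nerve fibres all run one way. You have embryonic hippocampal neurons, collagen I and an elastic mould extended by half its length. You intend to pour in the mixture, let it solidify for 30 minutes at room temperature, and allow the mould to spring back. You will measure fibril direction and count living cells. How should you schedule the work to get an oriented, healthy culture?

Let the mould spring back at about five minutes, before the collagen has solidified. At that stage short fibrils have just appeared, and they can still swing round to lie perpendicular to the stretch. Then complete gelation for 30 minutes at 37 °C and feed the culture. You get aligned fibrils, aligned neurites and living neurons. Three minutes is too soon and orients the gel poorly. Because collagens differ, use labelled fibrils to confirm that short ones are present when you let go.

Now, what happens on the schedule you first proposed? The fibrils buckle, and few neurons are left by day 3. You would miss that loss on casting day, because at two hours most still stain as live. Perhaps the solid gel transmits damaging stress as it recoils, or perhaps the long spell without medium does the harm. We don't know which.

So count your survivors on day 3, by both live/dead staining and a metabolic assay. Compare them with an unstretched gel, and hold that control for just five minutes, since one that waited longer could conceal the loss.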